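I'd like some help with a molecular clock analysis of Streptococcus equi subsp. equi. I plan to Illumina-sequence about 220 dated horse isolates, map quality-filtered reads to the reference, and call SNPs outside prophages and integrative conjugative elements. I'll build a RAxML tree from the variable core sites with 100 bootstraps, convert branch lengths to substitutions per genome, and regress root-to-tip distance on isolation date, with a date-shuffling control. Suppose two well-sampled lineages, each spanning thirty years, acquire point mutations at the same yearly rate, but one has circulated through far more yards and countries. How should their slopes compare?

Your slope measures substitutions accumulated per year along lines of descent. Passing through more yards creates more branches, but each isolate still descends through the same elapsed time. At a rough bacterial rate of 0.5 to 2 substitutions per genome per year, you would expect 15 to 60 over thirty years. In about two million bases, that is nowhere near saturation and is enough to give a usable trend.

Recombination could disturb this, because RAxML treats imported variants as separate mutations. A 5 kb import from a donor 1% divergent would add about 50 SNPs, rivalling the whole thirty-year signal, and wider circulation might offer more opportunities. However, S. equi subsp. equi is highly clonal, exchange between its near-identical strains would move very few SNPs, and you have excluded the main mobile elements. To bias a slope, divergent core imports would have to accumulate preferentially in the later isolates of one lineage. That is unlikely, and they would show up as dense SNP clusters on unusually long branches.

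Using only variable sites inflates per-site branch lengths, but multiplying by the number of sites in that alignment, rather than by genome length, largely restores the scale. Any remaining bias should be small and shared by both lineages in one tree.

You should expect approximately equal slopes, both close to the common yearly rate. Fit the lineages separately, since their intercepts may differ. The widespread lineage may have a bushier tree and more distinct SNPs overall, but its clock should not run faster.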